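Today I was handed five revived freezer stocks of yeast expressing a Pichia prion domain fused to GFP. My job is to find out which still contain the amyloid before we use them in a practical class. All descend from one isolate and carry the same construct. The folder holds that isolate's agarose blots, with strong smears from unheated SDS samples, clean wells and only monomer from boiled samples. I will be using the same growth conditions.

A domain from another species makes me pause. If it were untested, I would score boiled and unheated aliquots and accept a smear in either, since some amyloids outlast boiling or only migrate after it. But the folder settles that for this construct: its polymers enter unheated and dissolve with heat.

I can therefore proceed normally. I will clear gently, add SDS to 1% at room temperature, and run the agarose gel with amyloid and soluble controls. Stocks that smear on the GFP blot go to the class, and those showing only monomer get set aside.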